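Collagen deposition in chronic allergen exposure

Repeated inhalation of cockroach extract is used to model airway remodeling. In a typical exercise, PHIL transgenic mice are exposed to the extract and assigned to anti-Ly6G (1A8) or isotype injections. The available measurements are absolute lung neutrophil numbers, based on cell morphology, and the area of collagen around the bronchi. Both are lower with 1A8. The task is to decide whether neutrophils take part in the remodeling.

Allergen models usually warrant caution, because recruited eosinophils may bear Ly6G and be depleted together with neutrophils. PHIL mice, however, lack eosinophils from birth. Their removal cannot explain a difference between these groups, and no eosinophil-directed comparison is required.

Analyze the experiment conventionally. State neutrophil depletion as 100 × (1 − treated number / control number), then compare collagen area using one value per mouse. A clear reduction supports the conclusion that neutrophils participate in remodeling in this line.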